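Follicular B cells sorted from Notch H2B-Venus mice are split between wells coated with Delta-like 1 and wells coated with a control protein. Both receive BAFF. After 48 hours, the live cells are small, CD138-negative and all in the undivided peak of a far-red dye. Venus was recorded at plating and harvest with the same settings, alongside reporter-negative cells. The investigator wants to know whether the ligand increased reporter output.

Begin with what produces the measurement. A cell's fluorescence is its background plus the signal from the Venus it contains. Call the background-subtracted starting signal F0. Each division shares the labeled histones between two daughters, so dilution alone leaves F0/2^n after n divisions. Let S be the newly made signal present at harvest, and L be any further loss of the original signal. Then:

F = F0/2^n + S − L.

A difference in F measures a difference in S only when F0, n and L are comparable between groups.

That condition can fail in differentiating B cells. At equal division number, cells with more CD138 are more often Venus-low. They may have a larger L, although no mechanism is established. They may also have a smaller F0, because about half of marginal zone cells start dim despite high Hes1, and these appear more primed to differentiate.

Here the cells are follicular, and they remain small, undivided and CD138-negative. Thus n is zero. Both groups came from one suspension, so they share F0. Resting follicular cells retain the reporter, so L is small. Subtracting the two equations gives:

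F(ligand) − F(control) ≈ S(ligand) − S(control).

The ordinary comparison is therefore the right one.

1. Gate live single cells identically in both conditions.
2. View the Venus histograms and take the median of each. If only some cells respond, also report the percentage above a common gate.
3. Subtract the median of the matching reporter-negative cells.
4. For each mouse, subtract the control value from the ligand value.
5. Report the mean paired difference and its confidence interval, with mice as replicates.

A reliably positive difference means that the ligand increased reporter output accumulated over the 48 hours. There is no need for CD138 bins or separate founder cultures.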